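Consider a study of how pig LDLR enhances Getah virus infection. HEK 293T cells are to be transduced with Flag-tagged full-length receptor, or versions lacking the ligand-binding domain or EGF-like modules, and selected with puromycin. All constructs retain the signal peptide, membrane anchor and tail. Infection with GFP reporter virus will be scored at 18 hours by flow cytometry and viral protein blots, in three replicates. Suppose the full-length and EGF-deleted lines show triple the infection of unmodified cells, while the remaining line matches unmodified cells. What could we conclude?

The comparison asks which part of pig LDLR is needed to raise infection above the level that HEK 293T cells already support. Their own receptors provide a baseline in every line, so a construct that matches unmodified cells has lost the added benefit, while ordinary entry continues.

The main alternative is that removing the ligand-binding domain leaves too little receptor at the surface. Puromycin selects for transduction and does not guarantee surface display. However, erasing a threefold enhancement would require a severe shortfall. If the benefit scaled with receptor number, halving surface expression would still give about double the baseline infection. Such a severe loss is unlikely for this deletion. LDLR is modular, its ligand-binding repeats fold largely independently of the rest, and the signal peptide, anchor and tail are retained. Removing the whole domain avoids leaving broken repeats that would be held in the endoplasmic reticulum. The EGF-deleted construct also shows that the receptor tolerates a large deletion, although it cannot vouch for the other construct. Surface staining, using Flag if the tag is extracellular, would be a simple confirmation.

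Transduction and selection might themselves alter susceptibility, since the reference cells underwent neither. That would have to account for a threefold rise, yet the line lacking the ligand-binding domain went through the same treatment and showed none. This explanation can reasonably be dismissed.

The supported conclusion is that pig LDLR enhances Getah virus infection in these cells, that the enhancement depends on its ligand-binding domain, and that the deleted EGF-like modules are dispensable for it. The ligand-binding domain is therefore the likely site of interaction with the virus. Direct binding would need a binding assay, and this overexpression experiment does not establish that LDLR is essential for infection in pig cells.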